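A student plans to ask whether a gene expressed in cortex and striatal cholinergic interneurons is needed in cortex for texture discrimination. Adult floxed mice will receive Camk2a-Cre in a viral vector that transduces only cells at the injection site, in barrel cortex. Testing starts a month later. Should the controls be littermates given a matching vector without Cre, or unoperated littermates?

With a gene active in two places, any claim about one depends on the reach of the deletion. Promoters alone are unreliable boundaries, because even fleeting expression in overlooked cells has permanent results. The inherited BAC Camk2a-iCre transgene, for example, recombines in roughly 80% of striatal cholinergic interneurons, leaving a behavioral change with two possible sources.

Those cells must carry the Cre construct before they can express it. In a transgenic mouse every cell does, whereas here delivery is confined to cortex. Local viral Cre is an accepted way to separate the two populations, and the striatal gene stays intact.

The student should use the vector-injected littermates, which control for surgery and transduction. Match the dose, volume and recovery time, and interpret a deficit as a consequence of cortical deletion.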